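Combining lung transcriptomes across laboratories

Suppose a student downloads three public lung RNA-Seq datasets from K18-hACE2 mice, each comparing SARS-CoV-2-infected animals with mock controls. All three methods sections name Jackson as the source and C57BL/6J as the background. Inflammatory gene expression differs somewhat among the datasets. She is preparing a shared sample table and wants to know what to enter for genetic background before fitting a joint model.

Datasets like these come from separate colonies descended from C57BL/6J × SJL/J founders. C57BL/6J contributes an Nnt deletion, whereas most other strains have the intact gene. Consequently, a Jackson-derived cohort may consist wholly of intact-allele carriers, and a backcrossed colony may still contain some. Copying the published label hides this variation.

The student should genotype every mouse from its raw reads. She takes retained exon 2 and deleted exon 9 from a full-length transcript, checks the numbering against the deletion, and counts pairs with exact 31-base matches. Good support for both exons demonstrates an intact allele and excludes pure C57BL/6J. Plentiful exon 2 alone indicates homozygous deletion, if a heterozygote at that depth should have yielded well over five exon 9 pairs. Other samples stay unknown pending PCR.

Genotype gets its own column and becomes a covariate if it varies independently of laboratory and treatment. Otherwise, she reports confounding. Background may influence inflammation, but the evidence is limited and does not isolate Nnt as the cause.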